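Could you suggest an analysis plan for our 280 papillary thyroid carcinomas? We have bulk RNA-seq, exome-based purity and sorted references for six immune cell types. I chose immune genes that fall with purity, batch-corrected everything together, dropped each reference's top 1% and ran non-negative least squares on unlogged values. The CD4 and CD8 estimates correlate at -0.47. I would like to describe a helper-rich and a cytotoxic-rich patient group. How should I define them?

Hold off on the groups, because a few genes could be creating them. Squared error gives a tenfold residual a hundredfold weight. Since CD4 and CD8 references are similar, one hugely expressed gene can push their shared signal toward whichever fits it better. Your trimming missed any gene that is moderate in sorted cells but extreme in tumors.

1. Find the most highly expressed remaining signature gene in each tumor.
2. Pool those genes and delete the whole set from all 280 tumors and the reference.
3. Refit and recalculate the CD4–CD8 Pearson correlation.
4. Repeat while r ≤ -0.3, then work from the new estimates.

Check that you lost few genes and still have markers separating the subsets. Report the deleted genes with the starting and final correlations. The cutoff is a heuristic, and the final r is selected by your stopping rule, so test accuracy against CD4 and CD8 staining. If staining confirms an inverse relationship, keep that finding. Fall back on combined T cells if the anticorrelation persists or the markers run out.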